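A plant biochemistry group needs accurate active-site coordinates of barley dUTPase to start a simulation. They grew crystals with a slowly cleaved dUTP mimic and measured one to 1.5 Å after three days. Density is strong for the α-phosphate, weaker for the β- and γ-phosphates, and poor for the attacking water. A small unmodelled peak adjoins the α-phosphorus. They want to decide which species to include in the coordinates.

The weak outer phosphates, together with the fading water, suggest that some mimic has reacted inside the crystal.

Question 1: Where should coordinates for the reacted fraction come from?

Answer: They should come from identical co-crystals left, with no additional mimic, until cleavage ends. Sample several ages, require omit maps showing only a well-defined monophosphate, and build it from a ligand-free start in several crystals.

Question 2: Why might a quick dUMP soak give a different answer?

Answer: Dissolved dUMP can bind with its phosphate relaxed away from the attack axis. Product made in place can hold its inverted pose, even without ordered metal or leaving group, and so supply an oxygen at the peak. Using the soak could send a spurious pentacovalent species into the simulation. Support comes from only one enzyme, so overlay both references to check barley.

Question 3: How is the mixture then tested?

Answer: Estimate substrate occupancy q from the outer phosphates, give the aged product 1 − q, keep both tetrahedral, and see whether refinement removes the peak.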